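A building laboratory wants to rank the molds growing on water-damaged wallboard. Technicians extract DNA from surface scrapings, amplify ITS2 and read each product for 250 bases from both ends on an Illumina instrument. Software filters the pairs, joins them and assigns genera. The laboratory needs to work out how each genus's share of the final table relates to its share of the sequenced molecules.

Suppose genus i supplies a fraction p_i of pairs, each surviving processing with probability s_i. Its reported share is p_i × s_i / Σ(p_j × s_j). This equals p_i for all genera only when survival is uniform.

Survival requires few expected errors, EE = Σ10^(−Q/10), and a matching overlap. In certain taxa, quality collapses partway through the read. A hundred Q10 bases contribute ten expected errors, far beyond maxEE=2, without triggering truncQ=2. Relaxing maxEE leaves the mismatches that block merging. Hence s_i approaches zero, and even the commonest mold disappears.

Removing each bad tail addresses both requirements. After clipping primers and read-through, apply paired-end Trimmomatic SLIDINGWINDOW:5:20 throughout. Then filter in DADA2 with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50, learn errors, denoise and merge.

Merging still requires forward length + reverse length ≥ amplicon length + 12, so long amplicons may need lighter trimming.

Direct evidence covers few fungi. Check yours with a mock, and compare counts and log2(trimmed share / untrimmed share), noting newly recovered genera separately.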